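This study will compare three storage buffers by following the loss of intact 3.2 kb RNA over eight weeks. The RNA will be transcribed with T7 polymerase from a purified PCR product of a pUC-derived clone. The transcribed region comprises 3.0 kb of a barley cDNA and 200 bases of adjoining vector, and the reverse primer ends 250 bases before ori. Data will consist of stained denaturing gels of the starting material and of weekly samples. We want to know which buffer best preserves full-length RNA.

Transcripts containing vector sequence call for one map check. When T7 polymerase crosses a pUC replication origin, roughly half of the transcripts can end there, producing a short RNA that could be mistaken for a breakdown product. This template ends 250 bases before the origin, so that cause is absent. We will keep the design and analyze the RNA as a normal run-off product.

1. We will verify that the amplicon runs as one band and that its sequence contains one T7 promoter.
2. We will examine a small, DNase-treated transcription on a denaturing gel. Production will proceed once it gives a single band at 3.2 kb. Any additional band will prompt routine checks for PCR side products, stops within the transcribed sequence and nuclease contamination.
3. One batch will be divided among the buffers at equal concentration, with three separate tubes for each buffer and time point. Reference aliquots will be kept at −80 °C and thawed only once.
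4. Each gel will carry equal sample volumes, an RNA ladder and a reference aliquot. Buffers will be distributed across gels, and images will be taken below saturation.
5. We will subtract local background and divide each sample's full-length band intensity by that of the reference on the same gel. Both bands have the same length, so this ratio estimates the fraction of intact molecules remaining without a length correction.
6. For each buffer, we will fit the fraction remaining to exp(−kt), where t is storage time and k is the decay rate. We will report k with its confidence interval and the half-life, ln(2)/k. If the fit is poor, we will compare fractions remaining at week eight.

Shorter material that accumulates during storage will be read as degradation. We will recommend the buffer with the slowest loss, provided that the uncertainty allows the buffers to be distinguished.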